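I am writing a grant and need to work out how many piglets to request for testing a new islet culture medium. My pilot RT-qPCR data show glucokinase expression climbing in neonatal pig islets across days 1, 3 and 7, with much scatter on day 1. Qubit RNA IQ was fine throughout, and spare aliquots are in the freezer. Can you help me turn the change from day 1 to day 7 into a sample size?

Both your effect size and your variance may reflect RNA damage. Until tested, assume these islets give degraded RNA on days 0 and 1, with an RNA integrity number (RIN) averaging 2 to 3. Later RNA tends to be better, which can imitate rising expression even after normalization. Acceptable IQ scores do not rule this out.

First, put the spare aliquots through a Bioanalyzer. Compare only days with similar RIN, aiming for at least 7 and rejecting values under 5. Evidence on IQ's weakness is still slight, so line up IQ, RIN and raw reference-gene Ct at equal input. Late amplification with low RIN and high IQ would show that IQ missed the damage.

If day 1 fails, redesign around days 3 to 7 and explain the exclusion. Then take the standard deviation, s, of the per-piglet change in ΔCt from passing samples, and choose the smallest worthwhile difference between media, D, in cycles. For two independent groups, about 16s²/D² piglets each gives 80 percent power at the 5 percent level.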